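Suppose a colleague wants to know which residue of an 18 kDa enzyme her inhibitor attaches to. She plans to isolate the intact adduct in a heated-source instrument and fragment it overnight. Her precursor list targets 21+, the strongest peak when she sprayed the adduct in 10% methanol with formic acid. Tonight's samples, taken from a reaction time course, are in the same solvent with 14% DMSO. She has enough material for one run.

Her site assignment depends on fragments, and fragments depend on having enough ions in the isolation window. So ask whether 21+ will still be abundant tonight.

You may reason that the protein is already unfolded, and that an involatile solvent can only add charge. Yet DMSO at this level can take away two or three charges, possibly by making the chain more compact. She could spend all night isolating the flank of the distribution and miss the weak fragments that locate the site.

If her earlier average was also about 21, multiplying by 0.85–0.9 points to 18+ or 19+. Treat that as a forecast, because the effect has not appeared consistently across laboratories.

She should spend a little material on a full scan in 14% DMSO, with the overnight source settings. She weights each charge by its intensity, Σ(zI)/ΣI, to see how far the centre moved. Then she chooses the strongest run of neighbouring states, including the tallest, and targets each at M/z + 1.007, where M includes the attached inhibitor. Only then should she start fragmenting.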